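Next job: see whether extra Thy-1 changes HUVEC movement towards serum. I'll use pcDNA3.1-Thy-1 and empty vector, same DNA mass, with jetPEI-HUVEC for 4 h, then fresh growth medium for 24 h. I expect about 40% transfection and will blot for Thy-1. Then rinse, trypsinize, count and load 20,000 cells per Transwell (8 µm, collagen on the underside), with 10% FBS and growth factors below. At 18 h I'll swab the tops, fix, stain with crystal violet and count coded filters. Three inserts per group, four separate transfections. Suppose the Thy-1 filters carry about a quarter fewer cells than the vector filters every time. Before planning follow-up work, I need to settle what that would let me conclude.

The first alternative I'd weigh is that the Thy-1 plasmid kills more cells. However, you match DNA mass and reagent, allow a day's recovery, rinse away detached cells and only then count. Earlier deaths therefore don't reduce the number loaded. To explain the result, an extra quarter of the loaded cells, roughly 60% of those transfected, would have to be dying or die during the assay. That is unlikely for this surface protein, and should be obvious in the cultures.

Slower division could also contribute over 18 hours. But if controls multiplied roughly 1.5-fold, even complete arrest of the transfected 40% would lower the total by only about 13%. A parallel well counted at 18 hours would cover both possibilities.

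You could conclude that Thy-1 overexpression, once confirmed by your blot, reduces HUVEC migration across the filter towards serum and growth factors by about a quarter in the transfected population. The effect per expressing cell is probably larger, roughly 60% if only those cells respond, though that is an inference. The assay doesn't separate gradient sensing from general motility or adhesion, so that is where I'd aim the follow-up.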